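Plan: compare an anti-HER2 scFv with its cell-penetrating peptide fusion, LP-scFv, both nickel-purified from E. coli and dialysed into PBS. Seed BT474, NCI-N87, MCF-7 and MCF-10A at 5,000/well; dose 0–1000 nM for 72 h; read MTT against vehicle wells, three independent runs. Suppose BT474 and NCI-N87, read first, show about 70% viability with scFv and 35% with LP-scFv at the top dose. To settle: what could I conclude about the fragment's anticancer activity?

The first thing I would check is whether the dose holds up. In an assumed 100 µL, 1,000 nM is about 6 × 10^13 molecules, against roughly 10^10 receptors on 5,000 HER2-rich cells, so receptor-mediated uptake will barely deplete it. If affinity is in the usual nanomolar range, HER2 is also close to saturated. The fusion's advantage at this dose is therefore unlikely to come from occupying more receptors, and could reflect altered trafficking or an action of the peptide itself.

Could the effect be nonspecific toxicity? The top dose is roughly 30 µg/mL of protein, and nickel purification and dialysis can leave endotoxin in it. However, these epithelial lines are much less sensitive to endotoxin than immune cells, making it an unlikely cause of a 65% fall. Many penetrating peptides damage membranes only at several to tens of micromolar, so outright lysis at 1 µM is also not my first explanation.

Growth rate matters more for interpretation. With rough doubling times of two to three days, BT474 and NCI-N87 expand only two- to threefold during treatment. Complete arrest would thus read about 35–50% without any cells dying. MCF-10A can double in a day or less, giving 40,000 or more cells, around confluence in a 96-well plate. Check that its vehicle wells have not plateaued, since that could hide modest inhibition.

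You could conclude that the fragment has modest inhibitory activity against two HER2-positive cancer lines in vitro, and that the fusion is more active, lowering MTT signal by about 65% against 30% at 1 µM. That fits slowed growth for the scFv and near-complete arrest or some killing for LP-scFv. A claim of killing needs a time-zero plate or death marker, and a claim of selectivity must wait for the MCF-7 and MCF-10A readings.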